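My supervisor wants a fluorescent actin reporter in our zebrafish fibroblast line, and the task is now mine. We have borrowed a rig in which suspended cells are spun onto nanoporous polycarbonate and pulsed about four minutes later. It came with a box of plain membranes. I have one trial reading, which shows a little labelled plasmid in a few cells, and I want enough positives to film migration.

I should settle the surface before adjusting pulses. Centrifuging puts my cells on the pores, but sealing probably requires fast adhesion, which plain polycarbonate may not provide. PVP, or even fibronectin, may do no better within minutes. I will have membranes coated with about 12 nm of alumina by atomic layer deposition at 90 °C, which can improve delivery dramatically. That expectation comes from INS-1 cells, and fish fibroblasts could differ. So I will run coated and plain membranes together, pulse both identically at four minutes, and compare plasmid label immediately.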